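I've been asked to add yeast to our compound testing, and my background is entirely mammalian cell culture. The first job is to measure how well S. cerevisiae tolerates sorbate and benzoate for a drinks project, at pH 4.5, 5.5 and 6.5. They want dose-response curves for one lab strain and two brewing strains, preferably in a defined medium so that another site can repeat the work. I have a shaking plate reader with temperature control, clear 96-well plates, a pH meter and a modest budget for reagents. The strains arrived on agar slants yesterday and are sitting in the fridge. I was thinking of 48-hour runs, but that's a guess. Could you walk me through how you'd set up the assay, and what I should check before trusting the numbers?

I'd run twofold dilution series in lightly buffered defined medium. Ordinary yeast cultures acidify quickly, and these preservatives act mainly as undissociated acids, so pH drift changes the effective dose. Strong citrate-phosphate can itself cause a long lag near neutrality, which would confound your comparison. Instead, use 2.5 g/L each of ammonium sulfate and urea, whose pH effects largely cancel. Urea alone can slow growth.

Add these to 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, plus 2% glucose and any supplements the lab strain needs. Buffer with Na2HPO4 and citric acid, respectively 9.4 and 5.3 mM for pH 4.5, 11.6 and 4.2 mM for 5.5, and 14.2 and 2.9 mM for 6.5. Adjust with either stock and filter sterilize, since heat decomposes urea.

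Streak the slants onto YPD agar, grow for two to three days, and freeze stocks in 15% glycerol at minus 80°C. Ask whether either brewing strain is a lager yeast. A temperature of 25°C suits both types, and no CO2 is needed.

Use potassium sorbate and sodium benzoate, with top concentrations around 10 mM at pH 4.5, 50 mM at 5.5 and 200 mM at 6.5. Adjust the pH after adding preservative, then dilute in matching medium. Inhibition may be incomplete at 6.5, where you should include matched KCl or NaCl controls.

Inoculate overnight cultures to a cuvette OD600 of 0.05 in 150 µL per well. Include untreated wells and cell-free blanks, fill the outer wells with water, apply a clear breathable seal, and read every 15 minutes with shaking. Run the pilot for 72 hours, since weak acids prolong lag, and shorten to 48 if the answers agree. Fit IC50 values to area under the growth curve relative to untreated cells at the same pH, using three independent runs.

Before trusting the numbers, compare untreated growth at each pH with ordinary unbuffered medium, as brewing strains may respond differently. If 6.5 is poor, reduce the buffer or test 100 mM MES there. Pool spare wells to check the final pH, which can still fall by up to half a unit. If it moves more than about 0.2, reduce glucose to 0.5% throughout and report the remaining drift. Look for clumps, because brewing strains flocculate and give jagged curves. Finally, potency should fall steeply as pH rises. If it doesn't, suspect the pH first.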